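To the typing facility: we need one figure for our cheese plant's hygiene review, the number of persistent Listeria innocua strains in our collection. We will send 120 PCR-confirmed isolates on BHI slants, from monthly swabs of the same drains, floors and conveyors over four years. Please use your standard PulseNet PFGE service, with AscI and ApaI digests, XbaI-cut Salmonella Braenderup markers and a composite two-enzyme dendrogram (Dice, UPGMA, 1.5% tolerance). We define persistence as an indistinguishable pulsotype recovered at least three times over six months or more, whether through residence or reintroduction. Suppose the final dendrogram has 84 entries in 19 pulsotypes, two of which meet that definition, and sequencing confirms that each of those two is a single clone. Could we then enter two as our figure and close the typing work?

My first doubt is whether those two pulsotypes really qualify. PFGE can lump unrelated isolates together, especially with a 1.5% tolerance, but sequencing has confirmed that each is a single clone. Repeated introduction could mimic residence, but the definition accepts both. One strain could also drift by a band and split into pulsotypes that each miss the threshold, but the definition requires indistinguishable patterns, so that would not be a miscount. I am satisfied that there are at least two.

For exactly two, I need the dendrogram to represent the collection, and it has 84 entries from 120 isolates. That leaves 36, or 30%, unexplained. Identical isolates normally appear as separate entries, and 84 entries in 19 pulsotypes shows that they have not been collapsed to one per pattern. The isolates were PCR-confirmed, so wholesale misidentification is unlikely. Some slants may have died, or same-swab duplicates may have been removed, but I have been told neither.

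Would good marker lanes reassure me that the losses were random? They would show that the gels ran properly, but the marker is Salmonella DNA cut with XbaI. It cannot show that each Listeria isolate lysed, kept its DNA intact and was cut by both AscI and ApaI. A composite analysis normally needs both patterns, so an isolate that fails with either enzyme can simply drop out. Methylation that blocks a restriction site and a tendency to DNA degradation are both heritable, so such failures can remove an entire lineage every time it is sampled.

I cannot tell that this has happened, but it takes only three suitably spaced isolates among those 36 to add a persistent strain. The missing isolates could also supply the third recovery for a pulsotype that currently falls short. Sequencing the two recognised clones addresses neither possibility.

I am confident that the evidence supports only "at least two, with 84 of 120 isolates typed", so I would not close the work. I would have the facility account for the 36 against its culture records and gel images, then sequence any that failed typing, alongside representatives of the 19 pulsotypes, before entering a final figure.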